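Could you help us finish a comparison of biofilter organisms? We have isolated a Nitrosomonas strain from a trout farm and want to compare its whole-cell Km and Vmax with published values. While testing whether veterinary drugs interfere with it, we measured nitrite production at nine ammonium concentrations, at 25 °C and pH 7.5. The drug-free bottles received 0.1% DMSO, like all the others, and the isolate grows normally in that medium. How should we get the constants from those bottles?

Curves like yours arise because poorly soluble drugs need a carrier, and the controls receive it too. They therefore describe cells exposed to DMSO. In ammonia-oxidizing bacteria, 0.1% can take roughly a tenth to a third off both apparent Km and Vmax without slowing growth. Nitrosospira multiformis seems to respond more than Nitrosomonas europaea, but the evidence is mixed and covers few species. Your isolate needs its own test, and no borrowed correction factor will do.

1. Decide how much bias the comparison can tolerate, for example 10% either way.

2. Grow about four independent cultures, wash them, and divide each between solvent-free medium and 0.1% DMSO. The solvent-free portion matters most, because it supplies your reference values. Add portions at 0.05% and 0.2% to see dose dependence.

3. Measure full ammonium curves in parallel, holding pH and temperature steady. Reach the plateau, since rates at low substrate barely move when both constants fall.

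4. Fit v = Vmax × S/(Km + S) to every curve, where S is substrate concentration. Within each culture, divide the DMSO estimate by the solvent-free estimate, separately for each constant.

5. Take logs of those ratios, calculate mean ± t × SD/√n, and exponentiate. For a 95% interval with four cultures, t is 3.18. Accept your existing bottles only if both intervals sit within your tolerance. A nonsignificant difference does not show that.

6. Match the published substrate units. The free ammonia fraction is 1/(1 + 10^(pKa − pH)). With a pKa of about 9.25 at 25 °C, yours is about 1.7% of total ammonium.

7. Publish the solvent-free means with confidence intervals across cultures, and list any solvent bias separately.

If you later study how the drugs inhibit, dissolve them directly in medium as far as solubility permits. Otherwise, keep the carrier minimal and equal across doses, with controls both with and without it.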